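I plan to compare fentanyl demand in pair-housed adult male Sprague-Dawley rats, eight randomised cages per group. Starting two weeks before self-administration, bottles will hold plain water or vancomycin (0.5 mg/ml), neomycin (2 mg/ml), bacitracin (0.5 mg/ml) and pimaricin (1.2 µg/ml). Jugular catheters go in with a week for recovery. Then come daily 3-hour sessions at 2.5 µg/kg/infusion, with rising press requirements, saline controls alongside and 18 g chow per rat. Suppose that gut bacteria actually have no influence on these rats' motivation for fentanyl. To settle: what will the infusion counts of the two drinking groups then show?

Antibiotic depletion through drinking water was largely worked out in mice. It relies on the animals drinking enough to stay healthy and on the drugs remaining in the gut, so that bacteria are the main thing changed. Operant demand testing adds the assumption that both groups can work equally well and get the same exposure from each infusion. The question is whether these rats meet those conditions.

Palatability is the first concern, because rats that avoid the water also eat less, and deprivation can increase drug taking. That would require a sustained deficit in fluid intake or weight. This mixture omits metronidazole, the usual cause of serious refusal, and two weeks allows an initial dip to pass. The common 18 g ration also limits differences in feeding, while unequal sharing between cagemates should affect both groups alike. Bottle and body weights would reveal an exception.

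Direct drug action is the second concern. Systemic neomycin can impair kidney, ear and neuromuscular function, but all four agents are poorly absorbed from the intact gut of rats, as in mice. Jugular surgery leaves that barrier intact, so exposure sufficient to change lever pressing is unlikely.

Finally, depletion can alter hepatic enzymes, which might change infusion spacing without changing motivation. However, intravenous fentanyl bypasses gut absorption and first-pass metabolism, its brief action depends heavily on redistribution, and its clearance depends substantially on liver blood flow. A modest enzyme shift should therefore have little effect.

If gut bacteria have no influence on motivation, the two drinking groups should show similar infusion counts, within ordinary cage-to-cage variation. Both should acquire fentanyl self-administration, press more as the requirement first rises, and then lose infusions along overlapping demand curves. Saline counts should be low in both and fall away quickly as the requirement increases.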